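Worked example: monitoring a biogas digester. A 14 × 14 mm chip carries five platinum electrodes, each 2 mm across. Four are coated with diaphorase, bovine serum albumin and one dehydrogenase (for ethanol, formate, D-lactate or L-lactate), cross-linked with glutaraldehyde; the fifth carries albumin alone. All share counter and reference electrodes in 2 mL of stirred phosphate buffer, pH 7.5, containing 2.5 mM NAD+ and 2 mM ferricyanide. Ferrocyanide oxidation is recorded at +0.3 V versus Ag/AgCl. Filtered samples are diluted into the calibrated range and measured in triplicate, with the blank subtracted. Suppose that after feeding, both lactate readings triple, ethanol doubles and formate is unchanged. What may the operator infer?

Each electrode measures ferrocyanide. At the enzyme electrodes it arises when a dehydrogenase makes NADH and diaphorase passes the electrons to ferricyanide. Digester liquor can also contain sulfide and other reductants that reduce ferricyanide or oxidise directly. If the analytes had not risen and feeding had merely added such compounds, current would increase on all five electrodes, including the albumin blank. Subtraction removes most of that contribution, and the unchanged formate reading argues against a large remainder.

Cross-talk is also conceivable, because NADH or ferrocyanide escaping from one coating could reach another. To double the ethanol reading, however, it would have to deliver as much current as the original ethanol signal. Stirring sweeps escaped products into 2 mL, where they are greatly diluted. As a rough estimate, production equivalent to 1 µA for five minutes gives only 1.5 µM ferrocyanide, which the blank also sees. Substantial transfer of NADH should raise the formate channel too, since it carries diaphorase.

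Enzyme selectivity is the remaining question. The lactate dehydrogenases strongly prefer their own enantiomers, and both forms are ordinary fermentation products, so their parallel rise is unsurprising. Alcohol dehydrogenase does accept propanol and butanol, which the blank cannot correct for. These could contribute, but ethanol is usually the main alcohol after feeding, and they would point to the same fermentative activity.

The operator may therefore infer that D- and L-lactate have roughly tripled and ethanol has roughly doubled, with no detectable change in formate. These intermediates are arriving faster than they are consumed, through fermentation of the feed or directly with it, as with silage. A brief pulse is compatible with healthy operation. If the levels persist or climb over successive feeds, volatile fatty acids, alkalinity and methane output should be checked for overload.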